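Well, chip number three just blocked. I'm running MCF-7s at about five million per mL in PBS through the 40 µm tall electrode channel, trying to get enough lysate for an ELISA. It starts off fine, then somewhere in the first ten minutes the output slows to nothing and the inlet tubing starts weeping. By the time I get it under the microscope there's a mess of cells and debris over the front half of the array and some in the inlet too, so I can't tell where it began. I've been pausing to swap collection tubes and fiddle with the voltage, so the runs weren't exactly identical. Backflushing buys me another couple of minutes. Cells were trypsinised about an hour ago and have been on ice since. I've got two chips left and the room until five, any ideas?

My best bet is clumps lodging in the channel, then getting glued together by DNA from lysed cells. MCF-7s reaggregate readily, and pauses let them settle. First, set aside enough cells to rescue today's ELISA with the kit's lysis buffer, or three freeze-thaw cycles if you need it detergent-free.

Pipette the rest well, dilute to one million per mL if your ELISA's sensitivity allows, and strain just before loading, ideally through 20 µm mesh, since 40 µm passes clumps as tall as your channel. Add DNase I at about 50 µg/mL with 2 mM MgCl2 and 0.5 mM CaCl2, plus EDTA-free protease inhibitors. Use room-temperature PBS so the enzyme works, and replace the weeping connection.

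Prime chip four with PBS, then run cells under the microscope for ten minutes with the voltage off, keeping the syringe mixed. Buildup at the inlet means clumps or settling, so strain again and raise the flow. If it stays clear, switch on at one fixed voltage. Strings forming on the array mean DNA, so add more DNase. Bubbles or a granular crust suggest overheating, so lower the voltage.

Keep the flow going during tube swaps, and at the first slowing, switch off and flush with DNase buffer. If this chip blocks too, save the last one and lyse the remaining cells in a tube.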